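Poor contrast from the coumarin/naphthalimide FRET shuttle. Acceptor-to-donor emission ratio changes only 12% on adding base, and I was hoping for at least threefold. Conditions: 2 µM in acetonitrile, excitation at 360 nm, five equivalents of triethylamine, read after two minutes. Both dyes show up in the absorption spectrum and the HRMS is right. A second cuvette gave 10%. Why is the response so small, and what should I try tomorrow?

Triethylamine is probably too weak to deprotonate a crown-bound ammonium, especially at 2 µM. Tomorrow, titrate in DBU from one to ten equivalents, waiting for a steady reading each time, then reverse with acid. Try a phosphazene base if needed, and confirm switching by NMR in CD3CN.

If it switches fully but contrast stays low, the dyes may be well within the Förster radius, typically 3 to 5 nm, in both states. Strong donor quenching in both, relative to a coumarin-only control, would show this. That calls for a longer rigid spacer or a pair with a shorter radius.

Direct acceptor excitation at 360 nm could also dilute the change. Measure the naphthalimide alone, subtract its contribution, and excite wherever the coumarin's share of absorption is greatest.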